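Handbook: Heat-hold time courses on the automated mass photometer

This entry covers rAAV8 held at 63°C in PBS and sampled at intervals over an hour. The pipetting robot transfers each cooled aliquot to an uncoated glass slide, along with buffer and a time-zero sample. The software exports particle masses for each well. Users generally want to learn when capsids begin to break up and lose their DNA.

1. Measure capsid unbinding in every well before interpreting small masses. Export negative events, plot signed histograms, and calculate U = unbinding/(binding + unbinding) in mirrored capsid windows. Values near 0.5 indicate reversible contact, and values near zero indicate sticking. Transient contacts appear to create false counts below 2 MDa.

2. Compare counts at 0 to 2 MDa and −2 to 0 MDa over time. If both follow U, suspect an artifact. Subtracting the negative side is not an established correction.

3. Do not correct with the buffer or time-zero well. Buffer lacks the capsids that cause the background. Heating makes VP1/VP2-containing capsids stick, so later, damaged samples can look cleaner. VP3-only capsids keep unbinding and look misleadingly fragmented beside them.

4. Read every time point with and without nuclease. Real released genomes can appear around 0.7–1 MDa and should vanish on digestion. Tethered DNA can hold a capsid at full mass until digested.

5. Confirm fragments by sedimentation velocity at 230 and 260 nm. If nothing runs slower than capsids, treat the broad counts as background. Without this check, leave them unassigned.

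6. Calculate empty/(empty + full). Because noise reaches the empty window, require a value above the mean plus three standard deviations of an independently verified full-only control.

7. Before calling a rise ejection, use verified empty-free starting material or follow each population against an internal standard, such as pBR322 on APTES-coated glass. Preferential loss of full capsids raises the ratio too.

8. Measure absorbance before and after low-speed centrifugation, because large aggregates can escape the photometer.

The artifact's mechanism is inferred, and labs differ on whether heating raises or lowers low-mass counts. Repeat these checks whenever the serotype, buffer or surface changes.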